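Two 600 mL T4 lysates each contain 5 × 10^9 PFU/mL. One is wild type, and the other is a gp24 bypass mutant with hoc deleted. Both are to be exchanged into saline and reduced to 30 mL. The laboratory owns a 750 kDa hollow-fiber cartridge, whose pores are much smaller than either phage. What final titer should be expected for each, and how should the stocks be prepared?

Most people would multiply by twenty and predict 10^11 PFU/mL for both. To see what that assumes, start with the infectious total, titer C times volume V. Let r be the fraction retained, h the fraction of that collected, and s the fraction of that still infectious. Then:

C_out × V_out = C_in × V_in × r × h × s.

Recovery is therefore (C_out × V_out)/(C_in × V_in) = r × h × s. An unchanged titer here would mean 5% recovery.

Small pores secure only r. Although Hoc is usually dispensable, heads lacking both it and gp24 can have low s under pumped filtration. Evidence is too limited to supply a value, so default to gravity size exclusion for this mutant, collecting the void peak and accepting dilution.

If concentration is essential, pump aliquots of both strains under the intended conditions. Titer input and product in replicate, permeate to estimate r, and a rinse to estimate h. An unpumped aliquot in saline reveals ordinary decay. Remaining mutant-specific loss suggests mechanical damage. Scale up only if repeated pilots recover enough.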